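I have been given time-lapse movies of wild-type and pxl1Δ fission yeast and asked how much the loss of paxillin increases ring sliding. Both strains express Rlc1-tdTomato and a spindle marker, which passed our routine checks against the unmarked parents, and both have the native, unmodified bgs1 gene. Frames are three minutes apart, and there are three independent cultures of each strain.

Would a direct comparison understate the defect? It probably would if the cells carried GFP-Bgs1, because that fusion partly suppresses sliding in pxl1Δ while leaving wild type with little to improve. These cells make untagged Bgs1, so that rescue cannot occur, and I can compare them as usual. I will follow each ring from spindle appearance, measure how far it moves from where it assembled, and divide by cell length. Then I will report mutant minus wild type, with a confidence interval across cultures, as the effect of deleting pxl1.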